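What else, dear student, can move a number besides the thing it is named for? Firing rates inferred from calcium imaging also depend on the light given per spike. In hippocampal slices, neurons expressing the activity gene Fos give less, nobody knows why, so their firing in animals is probably underestimated.

Likewise, accuracy at sorting briefly flashed symbols depends on which are hard to see. A rule that puts those together scores better, probably because a blank impression becomes a clue. Each score has an unadvertised ingredient that differs between groups.

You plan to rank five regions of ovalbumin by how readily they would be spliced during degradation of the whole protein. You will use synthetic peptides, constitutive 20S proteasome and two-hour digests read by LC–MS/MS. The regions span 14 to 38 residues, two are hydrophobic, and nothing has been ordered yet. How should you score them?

Your candidates differ in size, and if size enters the score, it will enter the ranking. The overall spliced share has that weakness. Products containing an original peptide end are about half spliced and internal ones roughly 13%, probably because ends are released more easily. Richness in ends is thus your equivalent of brightness or visibility, and the shortest region could win on ends that don't exist in ovalbumin.

The imager must calibrate, but you can simply sort. Tabulate terminal and internal products separately, and rank on the internal spliced share. Since that can cost about 70% of spliced identifications, extend every region with native sequence to 38 residues. Run enzyme-free controls, but also search each stock, especially the hydrophobic ones, for synthesis errors that digestion could turn into false splices. Reject products bearing those junctions, and confirm your leading products with independently synthesized peptide.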